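Stool cultures are used to measure the acids that gut microbes produce from digested food. The digest can bring its own acids, which somehow survive dialysis. Subtracting a water control leaves these in the result, so an acid that the microbes consume may even appear to be produced.

Pelleting assays are used to measure the formation of non-infectious virus-like particles. Their structural protein can reach the pellet without forming any, probably by riding on membrane fragments, and a defective mutant then passes as competent. In both assays, the signal is real, but it has more than one origin.

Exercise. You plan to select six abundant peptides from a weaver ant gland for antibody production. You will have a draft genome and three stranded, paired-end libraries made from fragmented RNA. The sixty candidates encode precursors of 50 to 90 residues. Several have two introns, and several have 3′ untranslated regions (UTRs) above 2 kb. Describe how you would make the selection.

Solution. Ask first what else could enter a gene's score, because any extra input will be mistaken for the wanted one. Coding reads correspond to newly made acid or true particles, and UTR reads to the remainder. It is an observed, unexplained fact that some ant peptide genes have most of their reads in a long 3′ UTR. Selecting on whole-transcript abundance could thus waste an antibody on a peptide that is hardly there.

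No blank removes these reads, so restrict the measurement. Align to the genome with a splice-aware aligner and correct the coding boundaries, which automatic annotation often misdraws. Count aligned bases from start to stop codon, taking overlapping mates once, and divide by coding length. Normalise each library and average the three. Finally, display the coverage of the leaders, and accept six only after seeing reads across their mature peptide regions.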